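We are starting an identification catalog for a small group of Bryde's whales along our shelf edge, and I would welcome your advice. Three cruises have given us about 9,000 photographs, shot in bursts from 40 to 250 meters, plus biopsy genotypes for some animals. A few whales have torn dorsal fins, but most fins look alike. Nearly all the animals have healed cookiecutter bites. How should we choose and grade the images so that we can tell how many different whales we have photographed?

Bursts like yours arise as a whale rolls through the surface, exposing one stretch of back after another while its bearing from the camera changes. The fin outline is truest at broadside. The bites are depressions, though, and may be clearest earlier or later, probably when shading shows their relief. Conventional screening for close, complete, perpendicular fins drops those moments, so one whale can end up with two catalog numbers.

Your most important decision is therefore to keep all frames with readable fin or body features. That includes approaches, departures, finless stretches of back, and shots from 250 meters if the detail holds. Clear views of unmarked whales also belong.

Divide these by surfacing and then by individual. Pick the strongest image for every combination of body region, side, and angle, without treating an oblique image as a repeat of a broadside one.

Grade body marks using just two scores. Focus is 1 if excellent, 4 if moderate, and 9 if poor. Contrast is 1 if ideal, 3 if reasonable, and 9 if poor. Together they give excellent (2–4), good (5–7), fair (10), or poor (12 or more).

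For fin matching alone, extend that sum with angle (perpendicular 1, slight 2, oblique 9) and visibility (complete 1, obstructed 8). The bands become excellent (4–6), good (7–9), fair (10–11), and poor (12 or more). A superb oblique scar image totals 12, so never cull scar images by this number.

Build a searchable sheet of view, mark type, body location, and scar count. Every match needs two examiners' agreement and a conspicuous feature, with multiple body marks for the lookalike fins.

The oblique benefit has been noticed but not quantified. Find your limits by watching where known scars stop being readable in several bursts, and match a subset both with and without oblique images. Use your genotypes to verify identities and your torn-finned whales to check that scars persist.

If you later estimate abundance by capture-recapture, draw a separate set under consistent quality rules that ignore how well marked each whale is.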